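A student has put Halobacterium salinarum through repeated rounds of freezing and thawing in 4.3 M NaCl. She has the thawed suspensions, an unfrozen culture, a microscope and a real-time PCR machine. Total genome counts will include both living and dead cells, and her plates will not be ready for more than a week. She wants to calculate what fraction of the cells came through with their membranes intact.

The decisive step is to disaggregate the S-layer with EDTA in a sucrose-supported buffer before adding propidium monoazide (PMA), and then to amplify a long target. The reason follows from what the PCR counts.

Let f be the intact fraction. PMA is excluded from those cells and disables DNA in the rest, except for an escaping proportion b. The dyed-to-undyed template ratio is therefore f + (1 − f)b. If product doubles each cycle, the delay caused by dye obeys:

2^−ΔCt = f + (1 − f)b.

This reveals f only when b is much smaller. Dyeing directly in brine leaves b at a few percent, since salt inhibits PMA and the S-layer probably limits access. Even in the improved buffer, expect b near 2^−6 without EDTA, or 2^−3 with a 100 bp target. Combining EDTA with about 580 bp brings it below 2^−10. Neglecting b and correcting for any small live-cell shift gives:

f ≈ 2^−(ΔCt − ΔCt of live cells).

To reach those conditions:

1. Gently suspend a pellet in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. Cells tolerate this, whereas plain dilution risks lysis.
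2. Bring EDTA to 5 mM and wait 10 minutes. Increase it if live rods have not rounded.
3. Make two 0.25 ml portions, one with 50 µM PMA, and leave both in darkness for 10 minutes with occasional mixing.
4. Shake both gently on ice for 40 minutes, 0.5 cm from 470 nm LEDs inside a foil-lined box.
5. Dilute 5 µl into 45 µl water, vortex for a minute, and amplify 1 µl in 10 µl.

Unfrozen cells should give ΔCt near zero, and killed cells (70°C, 10 minutes) 10 or more. Calibrate with mixtures of the two. Since f = 0.5 moves Ct just one cycle, express modest losses as ranges. Only one strain underpins these figures, and thawed survivors may be fragile, so compare with live/dead staining of aliquots reserved before step 1.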